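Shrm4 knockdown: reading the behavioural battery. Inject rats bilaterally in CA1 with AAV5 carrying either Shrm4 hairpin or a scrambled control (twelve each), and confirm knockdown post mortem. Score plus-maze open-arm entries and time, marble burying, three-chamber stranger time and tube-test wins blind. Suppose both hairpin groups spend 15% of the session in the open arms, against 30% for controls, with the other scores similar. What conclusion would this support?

We have a halving of open-arm time, so let's ask whether the rats could simply be moving less. A motor deficit large enough to do that should also reduce entries and probably affect digging or chamber exploration. With entries and the other scores similar, that explanation is unlikely. We can check closed-arm entries or distance in the same recordings, but rats that enter the open arms as often and leave sooner look avoidant.

Next we consider an off-target hairpin effect. The result mentions both hairpin groups, although the plan describes one hairpin. If these are two independent sequences, their agreement makes that explanation unlikely. If they are two cohorts given the same sequence, we have reproducibility, and a second sequence or rescue would secure the attribution to Shrm4.

With knockdown confirmed, we would conclude that reducing Shrm4 in CA1 increases anxiety-like avoidance in the plus maze, without a detectable change in marble burying, sociability or social dominance. Unchanged burying doesn't contradict this, since it largely reflects repetitive digging.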